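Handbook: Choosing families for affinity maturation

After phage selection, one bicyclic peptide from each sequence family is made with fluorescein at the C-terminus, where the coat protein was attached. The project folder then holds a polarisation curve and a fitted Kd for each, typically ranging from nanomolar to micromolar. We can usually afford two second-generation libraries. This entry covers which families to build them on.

1. Mark weak families as unresolved. A terminus that tolerated phage may not tolerate dye, which can make a nanomolar binder look micromolar.
2. Make each representative unlabelled and, if affordable, N-terminally labelled. Repeating the original titration only retests the same conjugate.
3. Measure the unlabelled peptides by surface plasmon resonance and titrate the new conjugates. How often dyes interfere is unknown, so check every family.
4. Choose library parents by unlabelled affinity. Drop a family only if it is also weak without dye, or you may discard your best starting point.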